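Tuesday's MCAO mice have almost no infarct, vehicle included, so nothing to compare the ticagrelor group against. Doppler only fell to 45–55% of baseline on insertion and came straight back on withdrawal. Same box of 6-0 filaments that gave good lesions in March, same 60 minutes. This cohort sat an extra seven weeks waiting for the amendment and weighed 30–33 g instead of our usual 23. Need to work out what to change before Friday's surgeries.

The filaments are most likely too small for these heavier mice. A fall to only 45–55% with prompt recovery suggests blood was leaking past the tip, and that much residual flow rarely causes much infarction in an hour.

For Friday, I need a larger tip. The 6-0 describes only the nylon, so I'll check the coated diameter on the box. About 0.21 mm suits 23 g mice, whereas 30–33 g usually needs 0.23–0.25 mm. I'll order or borrow both of those sizes today.

The Doppler should separate the possibilities in the first two or three mice:

- If the tip was too narrow, a 0.23 mm filament should bring flow below 20–25% of baseline. If it seats and flow stays high, I'll go to 0.25 mm.
- If I was stopping short, flow will fall as I advance past my usual mark. I'll go to gentle resistance, roughly 9–11 mm from the bifurcation, without forcing it.
- If the coating has deteriorated since March, I should see damage under the scope, or the old filaments will also fail in a 23 g mouse.

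I'll keep 60 minutes and 37 °C, since a longer partial occlusion would mostly add variability. The probe stays on throughout to catch slippage, and flow that stays low after withdrawal means checking for subarachnoid haemorrhage. Ideally I'll pilot by Thursday to have 24-hour TTC before committing the rest. If the larger tips don't arrive or don't occlude, I'll postpone or use 23–25 g mice with their own vehicle controls.

Tuesday's cohort gets recorded as failed occlusions and says nothing about ticagrelor. From Friday, inclusion requires a sustained drop of at least 75%, judged blind to treatment.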